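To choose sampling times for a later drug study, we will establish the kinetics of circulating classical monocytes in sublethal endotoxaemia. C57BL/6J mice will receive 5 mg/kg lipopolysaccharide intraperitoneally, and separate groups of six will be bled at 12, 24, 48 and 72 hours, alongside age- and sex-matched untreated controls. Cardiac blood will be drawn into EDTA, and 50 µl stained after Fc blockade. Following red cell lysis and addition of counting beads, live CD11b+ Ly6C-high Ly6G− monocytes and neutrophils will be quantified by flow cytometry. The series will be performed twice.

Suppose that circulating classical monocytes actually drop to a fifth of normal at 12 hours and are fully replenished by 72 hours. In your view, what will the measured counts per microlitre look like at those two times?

If these counts misled me despite normal-looking controls, I would first suspect the gate, because untreated blood cannot show how cells stain after lipopolysaccharide. Could monocytes still be circulating but fall outside it? To mimic this drop, four in five would have to lose CD11b or Ly6C, or gain Ly6G. Yet activation tends to raise CD11b, classical monocytes stay Ly6C-bright during inflammation, and Ly6G remains essentially a neutrophil marker. CD115, which can be lost after lipopolysaccharide, isn't used here. I would expect some shift in brightness, with the population still recognisable.

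I also wonder about the opposite error, in which immature neutrophils with reduced Ly6G enter the gate and fill in the trough. At 12 hours, contaminants equal to a fifth of the normal monocyte count would double the reading. However, circulating immature neutrophils generally retain detectable Ly6G, with lower Ly6C and higher side scatter than classical monocytes. They would have to cross two marker boundaries, so I would expect a small contribution at most, visible as a shoulder on the plots already being collected.

Finally, sick mice drink less and leak plasma, and the beads would faithfully report any resulting haemoconcentration. Even a rough allowance of 10 to 20% would only move a reading of 0.20 of normal to 0.22 to 0.24, which would not alter the choice of sampling times.

I therefore expect the measured counts to follow the real ones, at about a fifth of the untreated value at 12 hours and about the untreated value at 72 hours. If controls had roughly 200 classical monocytes per microlitre, that would mean about 40 and then about 200. Because the beads give absolute counts, changes in neutrophil or lymphocyte numbers will not distort these figures as they would percentages.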